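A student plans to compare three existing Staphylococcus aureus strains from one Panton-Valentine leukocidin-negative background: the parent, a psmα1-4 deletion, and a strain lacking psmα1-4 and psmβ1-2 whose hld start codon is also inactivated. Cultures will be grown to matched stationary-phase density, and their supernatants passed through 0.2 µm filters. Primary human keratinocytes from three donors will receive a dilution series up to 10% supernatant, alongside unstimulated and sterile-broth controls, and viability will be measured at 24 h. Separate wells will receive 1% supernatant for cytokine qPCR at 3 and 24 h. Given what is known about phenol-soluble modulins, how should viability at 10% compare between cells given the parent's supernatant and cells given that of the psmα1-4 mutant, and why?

Consider what a keratinocyte meets when the parent's supernatant arrives. Stationary-phase cultures have had strong agr activity, so they are rich in phenol-soluble modulins. Within minutes, the amphipathic PSMα peptides, especially PSMα3, insert into its membrane. Calcium enters and the cell attempts repair, but at several micromolar, roughly what a tenfold dilution of a good producer can supply, leakage can outpace repair. By 24 hours that cell is long dead.

The peptides might be lost before reaching it, by sticking to the filter or binding serum lipoproteins. Losses would have to push the dose below the lytic range to erase the difference. That is unlikely with ordinary filtration volumes and the serum-free medium normally used for primary keratinocytes.

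A cell given the mutant's supernatant still encounters δ-toxin, PSMβ peptides and any α-toxin the strain produces, and it has a full day to accumulate damage. These would have to kill most cells by themselves to hide the deletion's effect. However, PSMβ peptides are weakly lytic and δ-toxin is less potent than PSMα3. The α-toxin contribution depends on the strain, but partial injury is likelier than equal killing, and your dilution series would reveal saturation.

You should expect clearly lower viability with the parent's supernatant at 10%, and much better survival with the psmα1-4 mutant's, because the main membrane-lysing PSMs are missing. Survival may fall somewhat short of the broth control. Any further improvement with the multiple mutant would point to δ-toxin or PSMβ.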